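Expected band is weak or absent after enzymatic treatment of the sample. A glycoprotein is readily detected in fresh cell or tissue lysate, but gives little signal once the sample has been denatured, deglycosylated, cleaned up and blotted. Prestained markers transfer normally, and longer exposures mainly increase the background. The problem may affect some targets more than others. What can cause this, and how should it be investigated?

The likeliest cause is loss during cleanup. Deglycosylated proteins are often less soluble, so they stick to tubes and filters or fail to redissolve after precipitation. Skip cleanup and load the digest directly in SDS sample buffer.

To locate the loss, blot equal input amounts of fresh lysate, denatured lysate, a mock incubation without enzyme, and the digest before and after cleanup. Stain for total protein and image the whole membrane, since the band may have shifted a long way.

- Loss only after cleanup confirms poor recovery. If cleanup is essential, use low-binding tubes, avoid overdrying pellets and redissolve in 2% SDS.
- Loss after denaturation, especially with signal in the wells, suggests aggregation, which is common with membrane proteins. Try 70°C for 10 minutes, or 37°C for 30 minutes for multipass proteins. If reduction destroys the epitope instead, omit the reducing agent.
- Loss in the mock incubation suggests proteolysis. Add fresh inhibitors and shorten digestion to an hour.
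- Loss only with enzyme suggests a glycan-dependent epitope or an insoluble core. Try an antibody against an unglycosylated region, such as a cytoplasmic tail.

For cores below about 20 kDa, use a 0.2 µm membrane and shorter transfer. If the band remains missing, a tagged construct or mass spectrometry can distinguish lost protein from lost recognition.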